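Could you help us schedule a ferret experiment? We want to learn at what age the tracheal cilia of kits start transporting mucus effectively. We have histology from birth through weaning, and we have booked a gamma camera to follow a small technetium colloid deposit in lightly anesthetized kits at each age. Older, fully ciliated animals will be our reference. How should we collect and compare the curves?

Exhaled air moves mucus even where cilia are sparse, so breathing newborns can look misleadingly mature. Its contribution shrinks when cilia work, which rules out subtracting a fixed background. At each age, euthanize first, confirm death, then immediately deposit tracer and image with the body level at 37°C. Express each initial clearance slope as a percentage of the slope in identically handled older animals. Ferret evidence is thin and laboratories differ, so pilot both conditions: older animals should retain most clearance after euthanasia, whereas poorly ciliated newborns should lose most.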